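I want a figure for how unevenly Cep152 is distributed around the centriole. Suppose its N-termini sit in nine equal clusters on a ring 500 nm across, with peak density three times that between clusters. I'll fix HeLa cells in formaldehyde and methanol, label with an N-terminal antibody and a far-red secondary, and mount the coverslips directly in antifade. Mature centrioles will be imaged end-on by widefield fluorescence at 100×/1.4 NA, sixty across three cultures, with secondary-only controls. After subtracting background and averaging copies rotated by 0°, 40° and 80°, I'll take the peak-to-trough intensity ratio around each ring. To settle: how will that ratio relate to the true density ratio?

The measured ratio will be close to 1, far below the true value of 3, and cannot be converted back to it.

The issue is whether neighbouring clusters blur together. Nine clusters on a 500 nm ring are about 175 nm apart. With emission near 670 nm and an NA of 1.4, resolution is roughly 290 nm, and the finest period the objective transmits is about 240 nm. The ninefold variation is therefore essentially lost before reaching the camera. Each centriole will look like a smooth, blurred ring with a shallow central dip, just as an even distribution would.

Background subtraction, rotation and sixty centrioles cannot restore that information. Averaging at 40° steps can also turn noise or uneven labelling into apparent repeats, so a ratio slightly above 1 would not measure the clusters.

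Use STED at about 50 nm, or roughly fourfold expansion followed by confocal imaging. Check periodicity before rotational averaging, and estimate the density ratio by fitting a model that includes the remaining blur.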